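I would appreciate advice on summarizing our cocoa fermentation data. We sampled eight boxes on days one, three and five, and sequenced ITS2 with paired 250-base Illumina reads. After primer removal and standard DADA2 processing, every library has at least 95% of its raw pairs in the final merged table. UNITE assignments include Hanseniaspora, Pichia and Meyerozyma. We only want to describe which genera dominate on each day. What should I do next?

You can work from your existing table. ITS2 reads need sliding-window trimming when certain taxa lose quality mid-read and are consequently thrown out at filtering or merging. Meyerozyma can be affected. Losing a dominant genus that way would remove a large part of a library, though, and each of yours kept at least 95% of its raw pairs. The remainder is too small to hide one.

1. Check any extraction blanks, and remove contaminants and nonfungal sequences, including cacao.
2. Confirm that each sample has enough fungal reads for its rarefaction curve to level off.
3. Add up variants by genus, keeping unassigned fungi as their own category.
4. Divide each genus count by the sample's fungal total.
5. Plot each box across the three days, and report the median and range for the leading genera. Describe near ties as shared dominance.
6. If you test for change over time, account for repeated sampling of the same boxes.

Label the values as shares of ITS2 reads, since copy number and amplification efficiency vary among yeasts.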